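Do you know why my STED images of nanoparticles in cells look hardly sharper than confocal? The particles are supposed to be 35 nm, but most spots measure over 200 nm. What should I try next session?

My best bet is ineffective depletion, since 200 nm is essentially confocal resolution. Either the dye doesn't suit the STED laser, or the beam is weak, misaligned or mistimed. The next possibility is that the spots really are that big, because cells pack particles into endosomes. Aberration from the mounting comes third.

To separate these, bring a sparse sample of your particles on a poly-L-lysine-coated #1.5H coverslip, plus the facility's STED reference beads. If the reference beads are blurry, it's the instrument. If only your particles are blurry, suspect the dye or an aggregated stock, which DLS can check. If both are sharp, it's clustering or optics in the cells. Any convincing 50 to 80 nm spots in your existing images already favour clustering.

Check the dye before booking. A 775 nm laser suits labels such as STAR RED or ATTO 647N, while green dyes need around 592 nm, and FITC bleaches badly. A mismatch means changing the laser or the particles.

At the microscope, allow an hour for warm-up, then run the alignment or have the doughnut and beam overlap checked with gold beads. Use the STED objective, 2D depletion, 15 to 20 nm pixels, a pinhole near 1 Airy unit and a gate starting around 0.5 to 1 ns. Keep excitation low to avoid saturation. Try 0, 20, 40 and 80% depletion on fresh fields, measuring the full width at half maximum of isolated spots in raw images. Widths should fall towards 50 to 80 nm. Dimming without shrinking suggests a poor doughnut centre or bleaching, while no change suggests the wrong wavelength, bad pulse timing or no beam.

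For clustering, use a tenfold lower dose and a 15 to 30 minute exposure. For aberration, image close to the coverslip in mountant matched to the objective. If single particles sharpen but endosomes stay large, the STED is working, and you can estimate particle numbers from intensity relative to singles.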